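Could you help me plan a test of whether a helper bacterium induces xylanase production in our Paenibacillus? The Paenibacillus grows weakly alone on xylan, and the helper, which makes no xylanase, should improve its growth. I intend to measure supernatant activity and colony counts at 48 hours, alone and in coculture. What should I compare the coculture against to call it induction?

Check proportionality before multiplying monoculture activity per cell by coculture counts. For Bacillus and Paenibacillus amylase, activity usually levels off with density, and that calculation predicts far worse than adding monoculture rates, especially for rescued strains. Xylanase might behave similarly.

Grow Paenibacillus alone in triplicate to its monoculture, coculture and an intermediate density, trying enzyme-free helper spent medium to support growth. Keep xylan and harvest time fixed. Scale by counts only if activity per cell stays roughly constant. Otherwise, start from the unweighted sum. Measure your coculture directly, and don't call an excess induction on that comparison alone.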